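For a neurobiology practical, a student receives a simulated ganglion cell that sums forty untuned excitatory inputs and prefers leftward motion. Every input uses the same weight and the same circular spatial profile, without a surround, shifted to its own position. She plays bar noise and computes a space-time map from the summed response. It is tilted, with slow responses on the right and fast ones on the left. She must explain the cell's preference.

Use the summed map and read its tilt as a kinetic gradient.

**When would that map be insufficient?** It falls short when inputs might differ in size, orientation or surround, because pooling conceals those sources of tuning.

**Could that happen here?** It could not, since all inputs share one profile and weight. Mapping them separately is unnecessary.

**What explains the preference?** Plot peak latency against position. Leftward motion reaches slow inputs first and fast ones last, so their responses coincide and produce a larger peak.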